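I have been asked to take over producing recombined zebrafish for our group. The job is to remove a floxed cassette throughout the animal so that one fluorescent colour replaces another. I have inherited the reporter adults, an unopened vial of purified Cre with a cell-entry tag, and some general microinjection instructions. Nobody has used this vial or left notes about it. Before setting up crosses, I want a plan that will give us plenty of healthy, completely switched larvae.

My instinct is to start at 50–100 pg, as I would with mRNA, and spare the embryos. But a transcript makes enzyme over and over, and this vial gives me a single supply. That is the likely reason such doses of TAT-Cre produce nothing visible. I need about 1 ng.

Which way should I err? Dropping to 0.5 ng would give me mainly mosaics, whereas the clear toxicity is up at 10 ng, where about half the embryos are lost. I will lean towards 2 ng if my calibration is doubtful.

The needle concentration in µg/µL is ng divided by nL, so a 1 nL drop calls for 1 µg/µL. I must look up this lot's mass concentration, which could be around 10 µg/µL. I will dilute it with ultrapure water on ice on the morning itself.

For numbers, I divide the larvae wanted by the healthy fraction times the fully converted fraction. With a combined yield near two thirds, two carriers for each larva requested gives me some slack. If only half the clutch carries the reporter, that becomes four eggs.

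I have to hit the cell at the one-cell stage. Flooding the chorion would be easier, but it won't convert them, even with the tag.

I will keep uninjected and mock-injected siblings and look at everything on day four. A larva counts only if the new colour is even and the old colour is gone. Mostly healthy mosaics will mean doubling the dose, and a clear excess of dead or deformed fish will mean cutting it.

These amounts are founded on just one lot and one reporter, judged by colour, and true delivery may be up to twofold higher. The threshold for harm between 1 and 10 ng is also unknown. As my vial is untried, I will compare 0.5, 1, 2 and 5 ng and adopt the most productive dose. If we ever obtain a ubiquitous Cre driver, I will simply use it as the mother.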